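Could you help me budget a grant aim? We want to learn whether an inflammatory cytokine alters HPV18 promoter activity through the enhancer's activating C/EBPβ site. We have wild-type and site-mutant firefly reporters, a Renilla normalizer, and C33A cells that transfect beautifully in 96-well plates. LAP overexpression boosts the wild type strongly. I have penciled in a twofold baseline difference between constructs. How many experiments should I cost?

The usual approach is to power for twofold in a convenient line, but that assumes the cells use the site. In C33A, expect a mutant/wild-type ratio near 1, against roughly a quarter in HeLa. Deficiency in the SWI/SNF ATPases BRM and BRG1 is a possible, untested explanation. Your LAP response may be indirect, and replication cannot recover an absent effect. The evidence is slim and varies among labs, so fund a pilot first.

1. Blot C33A, HeLa and, ideally, primary keratinocytes for BRM, BRG1 and the activating LAP and inhibitory LIP isoforms.
2. Transfect each with both reporters and a known activating-site mutant, using 25 to 200 ng per well and fixed Renilla.
3. Divide each mutant's area under the normalized curve by that of wild type in the same cells. Choose a host showing a clear drop.
4. Budget n = 8(s/d)² + 2 independent experiments for 80% power at two-sided 5%. Here s is that host's standard deviation of log2 ratios and d is the log2 effect sought.

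That covers the baseline difference. Pilot the cytokine contrast in the same host before costing it.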